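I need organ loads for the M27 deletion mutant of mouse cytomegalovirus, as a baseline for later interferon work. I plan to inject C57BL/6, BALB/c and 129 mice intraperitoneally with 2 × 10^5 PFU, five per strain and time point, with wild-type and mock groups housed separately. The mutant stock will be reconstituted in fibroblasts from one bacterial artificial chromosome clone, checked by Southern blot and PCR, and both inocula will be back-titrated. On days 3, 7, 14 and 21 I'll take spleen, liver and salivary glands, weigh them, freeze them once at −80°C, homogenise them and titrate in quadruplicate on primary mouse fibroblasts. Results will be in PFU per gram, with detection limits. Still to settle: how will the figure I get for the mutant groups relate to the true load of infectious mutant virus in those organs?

My first question is whether the plaques could be contaminating wild-type virus. Even a trace could matter, because it would outgrow an attenuated mutant in mice. But I see no plausible source: the stock comes from one verified BAC clone, fibroblasts offer no M27 sequence to repair the deletion, and the groups are housed separately. PCR on a few plaques would resolve any unexpectedly high titre.

I also wonder about interferon carried over in homogenates, since this mutant is unusually sensitive to it. To bias the count, enough would have to persist on the monolayer to stop plaques forming. Homogenisation, dilution and replacing the inoculum with overlay should leave little, and the mutant grows essentially normally in untreated fibroblasts. I would suspect inhibition only if the least diluted wells gave disproportionately few plaques.

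Freezing and incomplete extraction will lose some infectivity, but I expect similar losses for both viruses.

So I expect the figure to track the true infectious mutant load, as a modest underestimate comparable to that for wild type. Much lower mutant titres will reflect real attenuation, and I would report plaque-free organs as below the detection limit.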